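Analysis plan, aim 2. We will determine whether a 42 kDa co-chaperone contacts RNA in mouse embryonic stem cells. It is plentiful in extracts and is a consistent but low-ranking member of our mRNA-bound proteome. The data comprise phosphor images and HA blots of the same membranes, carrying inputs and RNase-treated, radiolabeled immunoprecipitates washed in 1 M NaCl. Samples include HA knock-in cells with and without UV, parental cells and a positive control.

The customary analysis would measure label at 42 kDa and dismiss other bands as contaminants. That would miss binding confined to a rare form with different mobility, so we will compare every radioactive band with long HA exposures along the full lane.

A species will qualify if its label requires UV, coincides with HA signal, and both are absent from parental cells. Each will receive its own score: net radioactivity divided by its unsaturated HA intensity. Cellular abundance will be estimated from inputs.

HA bands found only after irradiation will prompt an RNase titration. Bands also found without irradiation may still have formed in the extract. We will therefore use the word "subpopulation" only after lysate incubation and protease inhibitor tests exclude cleavage, with particular scrutiny below 42 kDa.

An unlabeled main band will not be classed as nonbinding, because labeling efficiency may differ among forms. Label lacking HA signal will remain unassigned. As binding through minor forms is sparsely documented, qualifying species will undergo denaturing repurification and mass spectrometry.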